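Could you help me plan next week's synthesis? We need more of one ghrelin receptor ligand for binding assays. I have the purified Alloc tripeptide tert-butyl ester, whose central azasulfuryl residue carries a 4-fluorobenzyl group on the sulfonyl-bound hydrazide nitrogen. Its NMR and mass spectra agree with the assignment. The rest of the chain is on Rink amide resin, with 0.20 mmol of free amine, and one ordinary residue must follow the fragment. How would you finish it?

You can couple this fragment directly. Azasulfuryl tripeptide acids cause trouble when the sulfonyl-bound hydrazide nitrogen carries hydrogen during activation. They can then split and attach only their N-terminal residue, so they need temporary Fmoc protection there. Your fluorobenzyl group already occupies that position, so the ordinary route applies. Work at room temperature.

1. Stir the ester in 1:1 TFA/dichloromethane for 1.5 hours. Evaporate thoroughly so that residual TFA does not enter the coupling, and confirm the mass of the acid.

2. Swell the resin in DMF. Add 0.25 mmol each of the acid, DIC and HOBt, which is 1.25 equivalents, and shake for 18 hours.

3. Drain, then wash with DMF and dichloromethane. Run a Kaiser test for remaining amine, and cleave a few beads to confirm the product by LC-MS, as you would for any valuable fragment. Recouple if substantial starting peptide remains.

4. Cap residual amines with acetic anhydride and wash again.

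5. Remove Alloc with 0.04 mmol of Pd(PPh3)4 and 1.4 mmol of dimethylbarbituric acid in 3:2 dichloromethane/DMF for 2 hours. Repeat once with fresh reagents.

6. Wash with 0.5% sodium diethyldithiocarbamate and then with DMF. Take care over this step, because it removes palladium and matters for successful chain extension.

7. Couple your last residue by your standard procedure, check completion, and remove its N-terminal Fmoc group if it has one.

8. Cleave with your usual TFA and scavenger mixture, precipitate in cold ether, and purify by reversed-phase HPLC. Confirm identity and purity by LC-MS before the assays.

No alkylation on the resin is needed. For a larger batch of a single ligand, having the side chain installed beforehand in solution is the preferred route.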